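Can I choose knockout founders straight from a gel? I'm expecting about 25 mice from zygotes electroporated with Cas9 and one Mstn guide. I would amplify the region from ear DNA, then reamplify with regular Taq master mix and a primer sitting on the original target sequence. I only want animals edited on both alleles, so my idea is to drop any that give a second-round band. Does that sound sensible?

You could end up dropping the very mice you want. Regular mix typically supplies 1.5 mM MgCl₂, where even a three-base deletion can amplify from a wild-type primer and pass for an intact allele.

Reducing MgCl₂ to 0.8–1.0 mM stops most indels near the cut from amplifying at mouse loci. Raising the annealing temperature can work too. Experience is mixed across labs, so compare them on your target.

1. Get first-round products from wild type and a sequence-verified mutant with a one-base indel at the cut. Also spike the mutant with 1% wild type.
2. Test all three in magnesium-free buffer supplemented to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, with constant dNTPs and 40–45 cycles.
3. Test them in your regular mix across an annealing gradient that includes Tm +4 °C.

The spiked sample matters because overly harsh conditions make everything look like a knockout. Choose a setting where it reliably amplifies and the pure mutant doesn't. Run your founders beside those controls, then sequence the blank ones and keep those with frameshifts on both alleles.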